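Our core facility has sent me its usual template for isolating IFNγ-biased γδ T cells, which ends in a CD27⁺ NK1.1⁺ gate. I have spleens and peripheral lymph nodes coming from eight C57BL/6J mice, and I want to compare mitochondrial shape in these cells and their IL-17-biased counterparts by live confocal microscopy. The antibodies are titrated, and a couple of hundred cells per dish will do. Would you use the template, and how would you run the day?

I would use it as supplied. The time to change that gate is when the background changes what NK1.1 means, as in FVB/n, where it shifts to the CD27⁻, IL-17-biased side and you should sort on CD27 without it. You have C57BL/6J donors, so its familiar link with IFNγ bias holds.

Make filtered suspensions, keeping spleen and nodes separate, and lyse the splenic red cells. Block Fc receptors, then stain for viability, CD45, CD3, TCRδ, CD27 and NK1.1. Bring compensation controls, plus a fluorescence-minus-one tube for each of the last two markers to set their cutoffs.

At the instrument, select living CD45⁺ CD3⁺ TCRδ⁺ singlets. Send CD27⁺ NK1.1⁺ cells to one tube and CD27⁻ cells to another, then reanalyse a little of each for purity.

As with any surface sort, these are enriched populations. Confirm their character by staining leftover cells for IFNγ and IL-17A after three hours in PMA, ionomycin and brefeldin A. Meanwhile, rest the others, load your mitochondrial dye, and image both fractions with identical settings.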